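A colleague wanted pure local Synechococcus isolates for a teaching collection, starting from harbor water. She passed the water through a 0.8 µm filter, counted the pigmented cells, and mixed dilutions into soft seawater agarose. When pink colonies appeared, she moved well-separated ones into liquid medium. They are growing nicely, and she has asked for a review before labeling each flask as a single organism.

The labels are premature. Even well-separated colonies often carry heterotrophs, probably because these swim through soft agarose. Diluting them away in liquid often fails because Synechococcus may need their support.

She should count both populations using SYBR Green and pigment fluorescence, then passage any mixed cultures during exponential growth until heterotrophs are below half, ideally below a tenth.

Next, she should prepare 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate, adding 100,000 live Henriciella/mL at 35°C. Once it sets, she should lay on a 0.2 µm polyethersulfone filter and immediately apply 10 µL drops at 125 cyanobacteria/mL. Complete drying, for 30–60 minutes in a laminar flow hood, is essential. It strands contaminants while the helpers' chemical support still crosses the membrane.

After four to six weeks sealed in the usual light, about 1.25 colonies per spot would support single-cell origin. Each picked line earns its label when marine broth stays clear for three days and staining reveals no cells lacking chlorophyll, including after scale-up.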